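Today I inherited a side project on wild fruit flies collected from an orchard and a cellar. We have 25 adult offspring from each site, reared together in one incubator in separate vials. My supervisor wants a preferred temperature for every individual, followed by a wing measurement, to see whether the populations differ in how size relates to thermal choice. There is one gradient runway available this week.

Most people would start by tracking each fly for twenty minutes. That would cost me two full days, with later flies reading warmer simply because of the hour. Single laboratory flies settle within roughly three minutes, so one temperature taken at the fly's position then does the same job. I will alternate sites and test 25 flies between two and four o'clock on each of two afternoons. I cannot assume wild stocks settle equally fast, so I will first compare 3, 10 and 20 minutes and wait longer only if the drift matters.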